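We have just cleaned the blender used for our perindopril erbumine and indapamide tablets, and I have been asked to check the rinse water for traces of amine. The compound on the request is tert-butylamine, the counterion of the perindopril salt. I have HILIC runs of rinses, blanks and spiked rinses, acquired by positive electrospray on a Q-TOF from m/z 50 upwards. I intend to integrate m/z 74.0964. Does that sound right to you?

Yes, go ahead with that [M+H]⁺ ion. The calculated mass becomes a poor guide when an amine readily sheds two hydrogens, as the aminoindoline released from indapamide can, moving most of its signal down by 2.0157 Da. Your target is tert-butylamine, which has no nitrogen–nitrogen bond and no hydrogen on the carbon bearing the nitrogen, so it lacks that easy route. Integrate 74.0964 in a window suited to your mass accuracy, check retention against the spikes, and use the blanks and spiked rinses to establish your reporting limit.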